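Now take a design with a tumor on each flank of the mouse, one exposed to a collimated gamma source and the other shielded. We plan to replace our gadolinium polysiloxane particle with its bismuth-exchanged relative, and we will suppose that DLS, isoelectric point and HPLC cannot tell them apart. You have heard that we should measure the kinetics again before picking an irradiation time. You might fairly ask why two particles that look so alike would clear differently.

The cause isn't settled, but the behavior is real. In mice, such a derivative can pass those tests and still circulate longer, staying in tumor for a day when its parent leaves within hours.

One possibility is that processing removes the smallest particles. Kidney filtration drops steeply around 6–8 nanometers, so a shift too small for DLS to notice could slow clearance. Different protein binding or slower breakdown in blood could also do it. Notice that none of this involves the radiation source, and that a time course shows the change whichever explanation holds.

So we inject equal mass doses of both particles intravenously. We take blood, tumors and organs at one, four and twenty-four hours and at seven days, from three mice per particle each time, with uninjected controls. We weigh the samples, digest them in nitric acid and measure the metals by ICP-MS. Expect the bismuth version to linger. We then expose the chosen flank when its curves show cleared blood and a loaded tumor, taking twenty-four hours as our starting point.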